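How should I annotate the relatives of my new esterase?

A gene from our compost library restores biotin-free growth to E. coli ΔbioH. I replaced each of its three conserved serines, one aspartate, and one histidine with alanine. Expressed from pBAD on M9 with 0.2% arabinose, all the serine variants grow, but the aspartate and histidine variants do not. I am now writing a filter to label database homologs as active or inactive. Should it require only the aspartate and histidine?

The 0.2% arabinose stands out, because it means your serine variants were tested only while heavily overproduced. A cell gets by on a few hundred biotin molecules, and a large pool of barely active esterase can meet that need. One of those serines could still be the nucleophile, in which case your filter would label homologs lacking it as active.

Settle the assignment without inducer first.

1. Use a base of M9 agar, 0.2% glycerol, 0.05% vitamin-free Casamino acids, and your antibiotic. Glycerol allows basal pBAD expression.
2. Prepare biotin-free plates with zero and with 0.02% arabinose, including 0.1 U/mL avidin in both from the start to capture contaminating biotin. Prepare viability plates with biotin and no avidin.
3. Put all five variants, the wild type, and the empty vector on each medium.
4. Let the zero-arabinose selection decide, as long as the wild type grows well and the vector fails. Should the wild type need inducer, raise it gradually and stop at the first sufficient dose.
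5. Treat a serine variant that grows only with induction as your leading nucleophile candidate. Those matching the uninduced wild type probably have intact catalytic machinery. If all three still grow, reduce expression with glucose or a lower-copy plasmid, confirming that the wild type still complements.
6. Purify the candidates, check their folding, and compare them with the wild type over a dilution series such as 3 to 100 nM. Unstable proteins can mimic catalytic mutants on plates, and one concentrated assay can conceal a defect.

Your aspartate and histidine remain candidates if they also fail uninduced. Check this, since overproducing some esterases inhibits biotin-free growth. Rescue of a nucleophile mutant has little documentation and no established mechanism, so rely on your own comparison.

If a serine is confirmed, require all three residues in the filter, and label the matches as predicted active.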